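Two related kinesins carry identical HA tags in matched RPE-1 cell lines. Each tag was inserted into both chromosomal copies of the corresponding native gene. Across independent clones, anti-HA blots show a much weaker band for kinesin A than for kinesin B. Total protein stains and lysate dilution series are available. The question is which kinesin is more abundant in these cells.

Within the linear range, band signal is S = k × L × P, where k is detection efficiency, L is loading and P is abundance. With identical tags and comparable transfer, k cancels, giving P(A)/P(B) = [S(A)/L(A)] / [S(B)/L(B)].

For plasmid expression, P includes a vector effect that can differ between coding sequences, so a second backbone is needed. These kinesins, however, come from their native loci, whose promoters and untranslated regions belong to the biology being measured. Calculate the ratio as usual, summarize it across clones, and report kinesin A as less abundant.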